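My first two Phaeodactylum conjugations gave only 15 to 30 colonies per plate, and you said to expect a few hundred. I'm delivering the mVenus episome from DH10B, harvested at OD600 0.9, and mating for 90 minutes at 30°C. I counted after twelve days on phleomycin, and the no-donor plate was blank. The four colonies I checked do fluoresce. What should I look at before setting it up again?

First check what fraction of each mating you plated. If it was a fifth, you have 75 to 150 colonies per mating, and a few hundred is a better target for the whole mating than for one plate. Your blank control and fluorescent colonies show that transfer works.

If you plated everything, check cell density next. Mix 200 µL of diatoms from four-day lawns, counted and adjusted to 5 × 10⁸ cells/mL, with 200 µL of donor gently concentrated 100-fold. Then check the mating plates (½×L1, 5% LB, 1% agar), which should be dry enough to absorb the mixture. If your culture carries few bacteria, grow the lawns on this agar too, since it can roughly double the colonies you get from plain ½×L1 lawns. Allow two days of recovery before selecting on 20 µg/mL phleomycin.

If you only need an mVenus line, skip the repeat and restreak eight to twelve colonies, since brightness varies.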